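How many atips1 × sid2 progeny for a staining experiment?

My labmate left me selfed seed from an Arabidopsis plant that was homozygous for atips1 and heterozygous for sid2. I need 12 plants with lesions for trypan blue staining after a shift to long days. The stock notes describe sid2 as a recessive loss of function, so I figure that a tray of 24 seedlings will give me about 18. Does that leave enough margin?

That tray will probably give you about six. Raise 80 seedlings, sowing extra to cover failed germination.

Whether an allele is recessive depends on the trait and background. In atips1, losing just one SID2 copy prevents lesions, so the heterozygous half of your family joins the clean class.

The lesioned share is p = a/4 + b/2 + c/4, with a, b and c being the lesion frequencies for zero, one and two sid2 copies. You assumed 1, 1 and 0, but should plan on 1, 0 and 0, giving 0.25. For roughly 97.5% confidence, Np − 2√(Np(1−p)) must reach your target. At N = 80, it is just over 12.

This behaviour is known from only one allele combination, so induce a few PCR-confirmed heterozygotes before filling the shelf. Include plain atips1 of the same age under the same lights in both sowings, since later induction gives fewer lesions. If you keep any clean siblings as double mutants, genotype them, because only one in three will be the real thing.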